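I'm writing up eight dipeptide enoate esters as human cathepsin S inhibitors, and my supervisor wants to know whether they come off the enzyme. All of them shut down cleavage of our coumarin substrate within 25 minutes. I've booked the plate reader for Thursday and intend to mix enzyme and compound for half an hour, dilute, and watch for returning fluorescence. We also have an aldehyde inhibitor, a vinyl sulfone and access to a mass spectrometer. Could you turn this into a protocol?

Book Friday morning too, because you need an overnight sample. Enoates can hold an enzyme in a tight, dissociable complex for hours before the attachment becomes permanent. Your progress curves cannot distinguish those states, and diluting at half an hour could make a slow inactivator appear reversible.

1. Confirm that your compounds and enough enzyme activity survive 12 hours in the buffer.

2. Mix 100 nM cathepsin S with 500 nM of each ester, and hold for 1 hour and for 12 hours. This comparison matters most. Include all eight, since near neighbours can react at very different speeds.

3. Prepare vehicle, aldehyde and vinyl sulfone tubes for both durations. A cathepsin can lose a sizeable part of its activity overnight unaided, so a fresh control would flatter your compounds.

4. Dilute each mixture 100-fold into substrate at roughly five times Km and record product formation.

5. Fit curved traces to P = vₛt + (vᵢ − vₛ)(1 − exp(−kt))/k. Here P is product, t is time since dilution, vᵢ and vₛ are the starting and final rates, and k is the recovery rate constant. Divide vₛ by the matching vehicle rate to obtain R.

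6. Compare the two values. If both are negligible, the ester is irreversible on that timescale. If R drops towards zero overnight, it is provisionally a slow inactivator. If R remains substantial and level, it is reversible over the hours tested.

7. Add time points wherever R is still declining, as 12 hours is only a first guess. Assuming first-order loss, extrapolate ln R against preincubation time to choose them.

8. Verify low recoveries, which even your reversible aldehyde may give. Inspect the traces for upward bending, then remove free inhibitor and run native mass spectrometry. An irreversible adduct should withstand high collision energy.

In the paper, give the preincubation times and confine your claims to cathepsin S. Describe any slow final step as inferred, because incomplete initial binding can also raise early recovery.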